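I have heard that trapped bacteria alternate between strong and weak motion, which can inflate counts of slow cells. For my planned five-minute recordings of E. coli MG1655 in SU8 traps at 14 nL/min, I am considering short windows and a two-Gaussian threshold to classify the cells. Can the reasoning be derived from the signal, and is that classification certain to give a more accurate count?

Inspect windowed traces, and try the classification without assuming it is more accurate; that is not established.

A whole recording's variance blends quiet and vigorous periods, so mostly quiet switchers resemble always-slow cells. Assuming spells outlast the window, M(t) = SD(5-second window)/SD(empty trap), where SD is intensity's standard deviation, separates those periods. Threshold where the two weighted Gaussians cross, provisionally calling cells slow when over 90% of their windows fall below.

A quiet spell can still outlast filming. Therefore report slow time and persistently slow cells separately, with duration, treating a fraction that keeps falling with longer recordings as an upper bound.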